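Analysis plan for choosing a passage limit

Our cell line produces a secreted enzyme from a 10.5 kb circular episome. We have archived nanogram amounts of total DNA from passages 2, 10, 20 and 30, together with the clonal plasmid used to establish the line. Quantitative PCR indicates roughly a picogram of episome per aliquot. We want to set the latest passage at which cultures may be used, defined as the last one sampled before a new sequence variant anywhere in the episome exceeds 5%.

The usual first choice would be to amplify the episome with adjacent primers pointing outward. Their oligos would replace about 50 bases, so a variant rising there could go unseen and leave our passage limit too generous.

We will point the primers inward. Although the small amplicon might seem certain to dominate, PrimeSTAR GXL also produces the full circle plus the primer span, with only a slight loss of efficiency relative to outward primers. Both binding sites recur inside this molecule.

**Amplification.** The primers will bind separate, unique sites, with about 130 bp between their 5′ ends and roughly 85 bp between their 3′ ends. Each 10 µL will contain GXL buffer, 0.25 U polymerase, 200 µM dNTPs, 0.25 µM of each primer and up to a few nanograms of DNA. An initial 30 seconds at 98°C will precede 30 cycles of 10 seconds at 98°C, 15 seconds at 60°C and 2 minutes at 68°C. The clonal plasmid and an outward pair will serve as controls.

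**Sequencing.** We will resolve the two products on 0.7% agarose and sequence the purified band near 10.6 kb. Weak yields will prompt template titration and longer extension. After de novo assembly, we will merge the duplicated ends and remove terminal oligo sequence. Only reads reaching past a primer's 5′ end will count toward its site.

**Variants.** We will remap the reads and investigate sharp depth changes outside the overlap as possible deletions. Using bases above Q30, we will report variants from 0.5%, provided that clonal control errors remain under 0.3%.

**Decision.** The limit will be the last sampled passage before any new variant exceeds 5%. Variant recovery at the primer sites has not been directly validated, and the short product could dilute it with oligo sequence. We will therefore remeasure any mixed call there with independent primers before deciding. The long band will not be taken as proof that the vector remains episomal, because integrated tandem copies also produce it.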